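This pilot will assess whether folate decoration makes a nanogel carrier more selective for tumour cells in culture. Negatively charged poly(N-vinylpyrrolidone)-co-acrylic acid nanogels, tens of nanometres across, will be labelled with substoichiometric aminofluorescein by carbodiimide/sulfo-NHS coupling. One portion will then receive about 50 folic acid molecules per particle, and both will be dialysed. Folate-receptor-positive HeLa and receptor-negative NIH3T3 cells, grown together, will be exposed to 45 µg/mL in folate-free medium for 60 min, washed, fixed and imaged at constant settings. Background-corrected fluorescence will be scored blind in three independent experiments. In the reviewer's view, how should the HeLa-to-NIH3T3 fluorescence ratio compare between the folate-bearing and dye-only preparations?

If this pilot misled you despite clean images and controls, I would look first at the folate coupling, since only one portion undergoes it. Swelling or aggregation could change uptake without involving a receptor. However, about 50 folates add only 22 kDa to a particle that probably weighs a megadalton or more, and the many remaining carboxylates should keep it dispersed. The dye is common to both portions, and any general change in brightness or uptake cancels in your ratio. A false result would require a substantial size change that favoured one cell type, which seems unlikely and is easily checked by light scattering in the exposure medium.

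The other step your images cannot inspect is dialysis, because leftover free folate could occupy receptors and hide real targeting. At your dose, bound folate is very roughly micromolar or somewhat below, so a percent remaining free would reach the receptor's nanomolar range. Thorough dialysis near neutral pH, where folate is soluble, should remove enough, and multivalent particles compete well against traces. Your folate-free medium removes the much larger source of competition.

I would expect the HeLa-to-NIH3T3 ratio to be higher with the folate-bearing preparation, with HeLa fluorescence rising and NIH3T3 changing little. The dye-only ratio need not equal one, since the lines differ in nonspecific uptake, so the ratio of the two ratios is your measure of added selectivity. Its size cannot be predicted closely, and competition with excess free folate would be the natural follow-up to confirm the mechanism.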